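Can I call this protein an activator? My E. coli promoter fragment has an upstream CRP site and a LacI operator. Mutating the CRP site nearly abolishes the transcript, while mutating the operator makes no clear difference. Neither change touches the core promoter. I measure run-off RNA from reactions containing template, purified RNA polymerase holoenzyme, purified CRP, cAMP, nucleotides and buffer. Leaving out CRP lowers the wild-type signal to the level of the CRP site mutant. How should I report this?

Yes, report that CRP activates this promoter in your assay.

One essential site next to an apparently idle repressor site can be misleading when both proteins are present, as in cells or crude extracts. The first protein might simply be preventing the second from repressing. In that setting, you would withhold both labels until you had mutated the two sites together and looked for restored expression.

Your reactions, however, contain only polymerase and CRP as proteins. There is no LacI or other repressor for CRP to counteract. The operator mutation does little because no repressor is there to occupy it, so you do not need a double mutant to interpret the result.

Go ahead with the usual quantification. Measure the run-off band in replicate reactions, subtract background and correct for loading. For each template, divide the signal with CRP by the signal without it, and report that fold activation with its uncertainty. If the basal band is undetectable, give a lower bound. State that stimulation requires the CRP site under these purified conditions.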